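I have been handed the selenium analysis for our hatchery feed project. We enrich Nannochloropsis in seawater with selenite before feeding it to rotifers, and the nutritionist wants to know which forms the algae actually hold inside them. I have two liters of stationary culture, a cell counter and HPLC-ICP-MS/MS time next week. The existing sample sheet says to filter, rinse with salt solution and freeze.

My first concern is that the instrument cannot tell which side of the cell wall a molecule came from. Salt solution will flush out medium, but selenite stuck to the wall could stay until extraction. I would then tell the nutritionist that the algae convert selenium less fully than they do.

The main change I need is repeated washing with phosphate present every time. It probably takes over the sites that hold selenite, and it should leave the organic compounds mostly alone. I will also drop the filters, since glass fiber can leave much more selenite however I rinse.

I will mix 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, set the pH to 7.5 and keep it on ice. Seawater will not do as a base, because its calcium and magnesium could precipitate the phosphate.

At harvest I will spin at 5,700 × g for 20 minutes at 4 °C. Each pellet goes into a 5 mL tube, gets resuspended in cold wash and spins at 3,800 × g for 10 minutes, still at 4 °C. I will remove the liquid, do that twice more, and put the pellet straight into liquid nitrogen.

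Can I trust this for my alga? Support for it is narrow, and nobody has shown me that the settings are the best ones. I will take aliquots from one pool and wash them once, twice or three times, both with and without phosphate. Testing only the last rinse is tempting, but that would miss anything still stuck. I need selenite and organic peaks per cell from the extracts, with standard addition for selenite.

I hope to see selenite flatten out with the organic peaks unchanged. If it keeps sinking, I will try four washes. If everything sinks, these tiny cells may be escaping the pellet or leaking, and I will revisit spin force and salinity. My report will say "putative, wash-resistant selenite," because I will have proved neither identity nor location.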